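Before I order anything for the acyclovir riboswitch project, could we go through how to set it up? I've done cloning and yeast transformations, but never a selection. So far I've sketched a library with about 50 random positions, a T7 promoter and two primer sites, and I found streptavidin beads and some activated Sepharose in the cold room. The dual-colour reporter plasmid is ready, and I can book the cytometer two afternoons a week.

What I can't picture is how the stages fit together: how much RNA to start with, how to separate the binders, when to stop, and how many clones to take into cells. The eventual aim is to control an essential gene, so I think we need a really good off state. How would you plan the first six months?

I'd use Capture-SELEX on your streptavidin beads, plus a separate column selection, since capture can miss strong switches that bury their docking site. Before ordering, add a roughly 12-base docking site within the random region, design a complementary biotinylated oligo, and remove ATGs from the transcribed fixed regions.

Spend month one checking yeast tolerance, practising capture and coupling acyclovir through its hydroxyl, which needs epoxy-activated Sepharose. In months two and three, start each selection with 1 nmol of RNA, wash, and elute with 1 mM acyclovir, later 100 µM for capture only. Preclear column rounds on blank resin. Counterselect with guanosine, minimise PCR and freeze every round. Stop once elution clearly exceeds buffer alone, usually by rounds 8 to 12.

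In month four, screen about 500 clones from several enriched rounds in your reporter's 5′ UTR. Once capture hits repeat, screen several hundred more from late column pools, even inactive-looking ones, for a possible rare winner. Use the last two months for mutagenesis and tandem copies to deepen repression. If the essential gene still leaks enough for growth, weaken its promoter.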